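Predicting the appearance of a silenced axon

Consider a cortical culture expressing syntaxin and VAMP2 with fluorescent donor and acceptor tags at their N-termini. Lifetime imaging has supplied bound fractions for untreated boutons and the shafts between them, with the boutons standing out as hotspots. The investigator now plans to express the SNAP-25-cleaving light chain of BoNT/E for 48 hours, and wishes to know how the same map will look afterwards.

The shafts will fade to near background, but the boutons will remain hotspots. To predict their bound fraction, subtract the untreated shaft value from the untreated bouton value and add a few points for this pair. Expect roughly 15%.

Predicting zero assumes that FRET requires a fusion-competent complex, whereas proximity is enough. Blocking exocytosis clears the post-fusion cis complexes found throughout the axon. Syntaxin and VAMP2 nevertheless stay associated in boutons, probably as binary complexes promoted by the active zone. Silenced boutons therefore cannot serve as a zero-binding control.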